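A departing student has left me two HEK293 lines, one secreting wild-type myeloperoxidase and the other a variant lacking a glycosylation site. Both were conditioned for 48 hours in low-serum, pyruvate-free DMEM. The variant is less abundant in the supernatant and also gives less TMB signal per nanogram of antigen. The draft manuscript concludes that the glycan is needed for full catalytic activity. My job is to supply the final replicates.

More replicates would preserve a confound. Cultures generate hydrogen peroxide, this medium offers little protection, and a scarce enzyme probably loses a larger share of its activity. Because the ELISA includes irreversibly damaged molecules, a normal variant could appear defective.

I need to condition both lines with and without catalase, since adding it only afterward rescues nothing. I'll switch to complete medium, exclude light, and refeed daily. The best dose is unsettled, so I'll work outward from 0.5 µM until one concentration gives maximal specific activity in both. Untransfected cells with catalase will provide the blank.

Collected medium will receive 1 mM PMSF and 50 nM catalase, then be centrifuged and kept at −80°C. For activity, I'll bind MPO to antibody-coated wells and rinse away the catalase before adding TMB, or it would compete for the assay's peroxide. I'll measure antigen in other wells and express active MPO as a percentage of total, using one purified standard.

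The manuscript's claim stays only if the fully protected variant still falls short.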